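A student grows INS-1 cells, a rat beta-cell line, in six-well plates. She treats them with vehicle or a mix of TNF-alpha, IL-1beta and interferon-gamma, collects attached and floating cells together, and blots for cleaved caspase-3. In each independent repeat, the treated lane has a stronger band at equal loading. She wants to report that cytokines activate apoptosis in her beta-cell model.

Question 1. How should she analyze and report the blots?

She should normalize each band to its loading control, compare treatment with vehicle across repeats, and report increased caspase-3 cleavage in INS-1 cells.

Question 2. When would the same blot fail to show that beta cells were dying?

It would fail if the lysate came from whole islets, which also contain alpha, delta and other cells. Cytokines can kill both beta and non-beta cells, and a lysate merges their signals. Even streptozotocin, which enters beta cells through GLUT2, spares the other cells of cultured mouse islets only within a narrow dose range. With islets, she would count living cells of each type as a percentage of all cells, dead included, and divide each percentage by its vehicle value.

Question 3. Does she need those counts here?

No. Her wells contain only INS-1 cells, so no second population could have supplied the band. She is also making no claim that other cell types are spared. The ordinary blot comparison answers her question, and she can write it up as planned.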